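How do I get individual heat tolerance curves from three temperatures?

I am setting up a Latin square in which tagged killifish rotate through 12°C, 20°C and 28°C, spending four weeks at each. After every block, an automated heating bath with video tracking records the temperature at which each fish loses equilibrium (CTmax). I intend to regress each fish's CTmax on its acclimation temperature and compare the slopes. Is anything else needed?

I would change the rotation. A Latin square balances when each temperature occurs, but it does not erase what a fish experienced beforehand. After acclimation and testing at 28°C, CTmax can remain around 1°C higher despite four weeks at 12°C. Previous cold has no apparent effect at the warm end. Fish that meet the heat early would therefore get flatter slopes, which you would mistake for individuality, and the average slope would flatten too.

Since you want to compare individuals, send everyone upward through 12°C, 20°C and 28°C. Temperature then coincides with time, so test some constant-temperature controls on the same dates.

If the square must stay, allow six to eight weeks after downward moves. Fit temperature, sequence and their interaction with a random intercept for fish, and compare sequences at each temperature using confidence intervals. If previously warmed fish stand out at 12°C, use the first block for the mean curve and compare slopes within sequences.

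The longer wait is an educated guess, and applying it at 20°C is an extrapolation. Check that CTmax has stabilized using identically treated spares, each sampled once.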